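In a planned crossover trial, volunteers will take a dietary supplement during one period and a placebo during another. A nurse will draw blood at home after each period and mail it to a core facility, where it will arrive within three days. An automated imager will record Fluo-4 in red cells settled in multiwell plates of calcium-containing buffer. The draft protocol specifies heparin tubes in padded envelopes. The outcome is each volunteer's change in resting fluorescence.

Question 1. What produces the brightness in each well?

It reflects calcium entry balanced against removal, in whatever condition the cells arrive. Days in warm heparin deplete fuel and leave membranes leaky, raising the signal. Pairing cannot cancel this, because each envelope has a different journey.

Question 2. How should the protocol change?

Above all, the nurse should use properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, promptly cooled and shipped unfrozen at 4°C. Keeping cells fueled and intact appears more important than preserving plasma calcium, which the buffer replaces. Each package also needs healthy control blood handled alike. The facility should check hemolysis, wash and load with glucose and calcium, and image every well after the same equilibration, once any initial overload has given way to a plateau.

Question 3. Can the team assume this works?

No, because support is thin and other groups report mixed outcomes. They should image volunteer and control blood at 0, 24, 48 and 72 hours of simulated shipping, divide by each donor's starting value, and accept only delays with drift well below the anticipated supplement effect.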